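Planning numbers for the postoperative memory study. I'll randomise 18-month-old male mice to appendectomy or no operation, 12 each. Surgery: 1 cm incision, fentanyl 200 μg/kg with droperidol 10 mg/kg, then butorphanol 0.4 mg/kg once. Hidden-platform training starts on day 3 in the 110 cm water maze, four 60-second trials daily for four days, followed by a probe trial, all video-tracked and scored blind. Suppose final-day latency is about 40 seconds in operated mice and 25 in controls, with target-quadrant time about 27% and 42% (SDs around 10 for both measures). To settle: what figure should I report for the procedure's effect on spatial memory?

Let's imagine we reported a memory deficit and were wrong, despite randomisation and blind scoring. The obvious route is that old mice with a healing abdomen simply swim more slowly. To turn 25 seconds into 40 over the same path, they would need to be nearly 40% slower on day 6, which is a lot after a small incision. More tellingly, a slow mouse that remembers the location still concentrates its search there. Our operated mice spend 27% of the probe in the target quadrant, essentially the 25% expected by chance, against 42% in controls. A few extra seconds travelling from the start could trim that percentage, but would hardly erase the preference. We can confirm this from speed, path length and floating in the tracks we already have.

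Could the drugs be responsible? Fentanyl, droperidol and a single butorphanol dose act over hours, so direct sedation is unlikely by day 3 and less likely still at the probe. Any lasting consequence of anaesthesia or analgesia belongs to the procedure we are testing. We would need a drug-only group to attribute the effect specifically to surgical injury, but not to measure the whole procedure against no operation.

For precision, an SD of 10 with 12 mice per group gives a standard error for the difference of about 4.1, and a 95% margin of about 8.5.

So we report that the procedure reduced probe target-quadrant time by about 15 percentage points, from 42% to 27%, with a 95% confidence interval of roughly 6.5 to 23.5 points and a standardised difference of about 1.5. The 15-second increase in final-day latency, with an interval of roughly 6.5 to 23.5 seconds, is supporting evidence. Together they indicate impaired spatial learning and memory about a week after appendectomy with this drug regimen.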